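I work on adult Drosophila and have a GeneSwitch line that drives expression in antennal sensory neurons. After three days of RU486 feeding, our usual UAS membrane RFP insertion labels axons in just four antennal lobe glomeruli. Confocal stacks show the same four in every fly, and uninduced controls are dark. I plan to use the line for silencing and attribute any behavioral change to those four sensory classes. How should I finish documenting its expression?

Establish first whether the restriction belongs to the driver or to the RFP insertion. A glomerulus lights up only if GeneSwitch is active in its input neurons and the reporter is detectable in their axons. An insertion that expresses poorly in certain classes will hide them in every fly, while your silencing transgene may still act there. Dark uninduced controls cannot reveal this.

Give priority to the second and third steps.

1. Survey the source cells. Cross the driver to a nuclear UAS reporter known to express broadly, and examine antennae across induction times, including your three-day schedule.
2. Test the RFP insertion where the missing classes should be plentiful. Orco-GAL4 covers many olfactory classes, and you will need suitable drivers for the others. Use your usual imaging settings. If an expected glomerulus stays dark, its darkness with GeneSwitch is uninformative.
3. Repeat the GeneSwitch experiment with a membrane reporter at a different genomic site, tested in the same way. Keep the RU486 dose, feeding period, age and temperature fixed. Changing color at the same site could preserve the same bias.
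4. Compare identifiable sensory classes across reporters. Calculate density as labeled cells per sampled antennal area, and composition as each class's count divided by all labeled cells. A small, densely labeled patch may contribute little to the total. Bright fibers can also obscure faint cell bodies.
5. Trust glomeruli on which the reporters agree. Accept an additional glomerulus if its fibers trace through the antennal nerve from labeled sensory cells, and treat its absence with RFP as a likely detection failure. Check that labeled local interneurons are not supplying those fibers.

The four-class pattern may prove real. Until these checks are done, say that this reporter revealed four glomeruli and that the driver may capture other classes too.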